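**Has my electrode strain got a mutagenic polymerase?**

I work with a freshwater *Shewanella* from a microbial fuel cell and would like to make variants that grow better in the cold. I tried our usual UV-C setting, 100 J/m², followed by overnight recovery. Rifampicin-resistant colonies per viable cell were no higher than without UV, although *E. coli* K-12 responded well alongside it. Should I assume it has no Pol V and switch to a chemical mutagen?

**Best answer:** Try much less UV before you switch. Your setting may kill so many cells that hardly any new mutants remain, while the few survivors still fill the tube by morning. K-12 shows that the assay works for K-12, but your organism may tolerate far less. Sensitivity would not show that Pol V is absent either, because bacteria carrying several copies can still die easily.

Take several independent mid-exponential cultures and expose portions to 0, 2, 5, 10, 20 and 100 J/m² in the same medium, at equal density and depth. Count survivors straight from those suspensions. Let the rest recover overnight in the dark, then divide resistant counts by viable counts. For each exposure, report survival and the ratio of its median frequency to the zero-dose median. If the smallest exposure is still very lethal or gives the biggest ratio, reduce it further.

Support for this advice is limited and comes from pseudomonads, so let your own curve choose the working dose. Until you have tested low doses with good survival, your result is inconclusive.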